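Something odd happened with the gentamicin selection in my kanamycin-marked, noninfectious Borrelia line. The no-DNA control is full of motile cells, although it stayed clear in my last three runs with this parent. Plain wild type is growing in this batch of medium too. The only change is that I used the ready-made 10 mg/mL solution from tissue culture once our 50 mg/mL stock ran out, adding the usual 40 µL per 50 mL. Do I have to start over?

Probably not. The gentamicin was five times too dilute: 40 µL of the old stock in 50 mL gave 40 µg/mL, whereas the same volume of the 10 mg/mL solution gives only 8 µg/mL. That can be low enough to let sensitive Borrelia grow, and it fits wild type growing in the same batch. For your usual dose, you need 200 µL of the new solution per 50 mL, or another 160 µL per 50 mL of the medium already made up.

Any real transformants should still be alive, just mixed with untransformed cells. If the transformation is in bulk culture, freeze some as a backup, then dilute it about 1:100 into fresh BSK with 40 µg/mL gentamicin and your usual kanamycin. If your kanamycin marker is PflgB-aphI, use 80 µg/mL gentamicin (400 µL per 50 mL), since that cassette can partly protect against gentamicin. Your earlier controls suggest 40 can hold this parent, but the margin may be thin, and aacC1 transformants tolerate far more. Because transformants may be rare, also pellet a larger portion and resuspend it in a generous volume of the same medium. Fresh medium is better than topping up a dense, acidified culture. If you have already distributed it into 96-well plates, growth in those wells tells you nothing yet, so pool them and reselect.

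Treat the no-DNA control identically, and include a gentamicin-resistant strain if you have one. Follow them by dark-field microscopy for one to two weeks, judging by increasing numbers of motile cells, since dead ones linger. Once the control fails to grow and the transformation comes through, clone by limiting dilution or plating. Confirm the gentamicin cassette by PCR, because growth at a low dose can enrich spontaneous resistant mutants, and check the plasmids you need to retain. Clones from one pool may be siblings, so count them as a single isolate.

If the control still grows at the full dose, test unexposed parent and wild type in the same medium, without kanamycin. Growth of both points to the gentamicin bottle. If only the parent grows, test it in twofold gentamicin steps and reselect at a dose that stops it. If neither grows, the exposed cells have probably acquired resistance. I would repeat the electroporation only in that last case, or if nothing PCR-positive comes through.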